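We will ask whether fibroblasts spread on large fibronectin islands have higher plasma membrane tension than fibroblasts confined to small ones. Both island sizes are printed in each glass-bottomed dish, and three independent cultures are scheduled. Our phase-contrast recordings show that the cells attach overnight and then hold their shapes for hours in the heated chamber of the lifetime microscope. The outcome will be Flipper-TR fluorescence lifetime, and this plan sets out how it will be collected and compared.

The cells will be imaged alive. When a mechanical response fades before imaging is possible, or cells cannot be held in focus, it can help to stain them alive and fix them while they are still perturbed. These fibroblasts stay attached and keep their shapes for hours on the microscope itself. There is ample time to measure them directly, and fixation would only add uncertainty about how much signal remained.

1. We will stain with 1 µM Flipper-TR for 40 minutes at 37 °C, using the same medium for every dish.
2. We will let each dish settle to the chamber temperature, then image isolated cells that fill their islands. We will alternate between large and small islands so that drift affects both groups equally.
3. We will keep acquisition settings and the rule for choosing the focal plane constant. Regions of interest will follow the plasma membrane and exclude bright internal vesicles.
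4. We will fit each cell's decay to I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and record the lifetime of the component carrying most photons, normally the longer one. We will also inspect the maps for patches that an average could conceal.
5. We will confirm that the probe responds by imaging a spare live dish in isotonic buffer and again promptly after hypoosmotic shock. Lifetime should rise as the cells swell.
6. We will calculate the mean difference between island sizes within each culture, then report the overall difference and its uncertainty, treating cultures as the independent replicates.

A longer lifetime on large islands will be described as consistent with higher tension. Because the probe also responds to lipid composition, which could change during overnight spreading, we will not attribute the difference to tension alone.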